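Heterozygous Vgat-FlpO mice can have spontaneous seizures after hippocampal virus injection and electrode implantation, without any interneuron ablation. In an affected colony, roughly half seize during a week of recording, even after two weeks of recovery. If you record only after ablation, you can mistake existing epilepsy for epilepsy caused by interneuron loss.

**Why do these mice seize?**

The cause is unknown. One untested explanation is that the FlpO insertion disrupts the vesicular GABA transporter (Vgat) gene and weakens inhibition. Another is a colony susceptibility unrelated to the insertion, perhaps unmasked by surgery. Noncarrier littermates can also seize, and a difference between genotypes is not established.

**How should I design an ablation experiment?**

Use a method that lets you trigger ablation separately from surgery. Allow two weeks of recovery, then record one week of continuous baseline video-EEG. Include identically operated, unablated carrier littermates, which share the background susceptibility whatever its cause.

Keep recording through treatment and for four more weeks. Analyze each week separately, because an early surge of seizures does not itself show lasting epilepsy.

This design reveals existing epilepsy but adds a week of recording. It has not been compared with alternatives.

**How do I know whether my colony is affected?**

Before attributing epilepsy to ablation in this line, examine all your carriers' baselines. This detects the problem without identifying its cause. A quiet week does not clear a mouse, because recordings can miss rare seizures or those deep in the brain.

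If any carriers seize, compare changes from baseline between ablated and unablated carriers. If none do, proceed with those controls recorded throughout.

**How widely does this apply?**

The effect is established in adults from one C57BL/6N colony, recorded with cortical electrodes. Do not assume that other Vgat-FlpO colonies are free of it. In practical experience, other mouse lines rarely seize after surgery, although a related Vgat-Cre line reportedly develops epilepsy unusually readily with repeated stimulation.

**When are the usual controls enough?**

Ordinary littermate controls suffice to detect the severe first-week seizure clusters after widespread bilateral hippocampal ablation, which far exceed the background. Noncarriers given the same virus remain the right control for showing that expression depends on FlpO.

**What can I conclude?**

If all baselines are seizure-free and lasting seizures appear only in ablated mice, you have evidence that ablation caused new epilepsy. If mice already seized, claim at most that ablation worsened their epilepsy.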